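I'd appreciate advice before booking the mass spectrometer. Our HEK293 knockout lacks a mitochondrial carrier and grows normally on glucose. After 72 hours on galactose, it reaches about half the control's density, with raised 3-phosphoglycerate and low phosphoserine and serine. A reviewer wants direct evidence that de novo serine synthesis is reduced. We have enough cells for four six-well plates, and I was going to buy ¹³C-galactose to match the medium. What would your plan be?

A serine synthesis block that forms over days on galactose can remain visible through minutes of glucose exposure, and minutes are enough for glucose to label 3-phosphoglycerate (3-PG). I would therefore buy [U-¹³C₆]glucose. Galactose feeds glycolysis slowly, and glutamine would leave you comparing faint signals.

Seed the knockout more densely to equalize harvest numbers, and grow both lines for your usual 72 hours. Use one plate to find the lowest dose that labels 3-PG well. Deliver that dose in a small volume, leaving the old medium in place, and quench triplicate wells at 10 and 30 minutes.

Run 3-PG and phosphoserine by ion chromatography–MS and serine by HILIC–MS. Following natural-abundance correction, calculate M+3/(M+0 + M+1 + M+2 + M+3). Strong, matched 3-PG labeling with weaker product labeling in the knockout places the block downstream of 3-PG.

The method has had little validation, so present your unpulsed pools alongside it as evidence that the block was already there. Tell the reviewer that it compares the routing of added glucose and does not give absolute flux on galactose.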